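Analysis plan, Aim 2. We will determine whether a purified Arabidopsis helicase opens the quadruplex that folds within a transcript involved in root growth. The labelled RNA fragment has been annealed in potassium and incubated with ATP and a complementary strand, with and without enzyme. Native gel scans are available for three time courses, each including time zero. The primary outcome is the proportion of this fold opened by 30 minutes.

Duplex arises whenever the complementary strand captures RNA released from a quadruplex, whether intramolecular or intermolecular. Annealing can produce both, so all the product could appear while our fold stays intact.

We will therefore quantify every RNA band, identifying the slow intermolecular species by its reduction after annealing in lithium. Each band will be divided by its whole lane total. With m as the intramolecular fraction, our outcome is U = 1 − m(30)/m(0), compared across replicates with the enzyme-free control. If m stays flat, we will report no detectable intramolecular unfolding, whatever the duplex yield.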